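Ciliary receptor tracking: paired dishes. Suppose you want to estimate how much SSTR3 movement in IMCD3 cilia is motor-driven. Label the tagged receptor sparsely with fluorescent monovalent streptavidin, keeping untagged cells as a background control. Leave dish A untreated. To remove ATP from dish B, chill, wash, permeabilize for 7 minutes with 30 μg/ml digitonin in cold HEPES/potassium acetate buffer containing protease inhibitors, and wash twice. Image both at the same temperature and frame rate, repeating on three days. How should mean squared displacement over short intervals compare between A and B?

Let's put the two kinds of motion side by side, using rough values of 0.2 µm²/s for diffusion and 0.6 µm/s for motors. Over 0.1 seconds, diffusion gives an axial mean squared displacement of 0.04 µm², while continuous transport gives only 0.004 µm². They become equal at about one second. If a receptor rides motors for, say, a fifth of its time, releasing it changes the short-interval value by only 10–20%, and could even raise it.

Does ATP actually leave in time? With a diffusion coefficient of around 100 µm²/s, it clears a 5 µm cilium in under a second. Even if the ciliary base slows that a hundredfold, seven minutes plus two washes is ample, and the loss of substrates largely stops resupply. The motors should stop.

Next we should ask whether digitonin changes the membrane we are measuring. We have about 24 µM, or 24 nmol per millilitre, against very roughly 10–20 nmol of cholesterol in a million cells. That is enough to perforate the plasma membrane, but it is well below the concentration at which digitonin forms solubilizing micelles. Brief, cold treatment at this dose generally leaves the ciliary membrane intact, and the detergent is then washed away. To change our overall prediction, it would have to alter mobility something like twofold, which is unlikely. A shift of 10–20% is harder to exclude, so we shouldn't assign a small difference entirely to motors.

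We therefore expect similar, roughly linear short-interval curves in A and B, probably within a few tens of percent, because diffusion dominates both. B should remain mobile but lose the occasional sustained runs seen in A. To estimate the motor-driven share, we count the time spent in those runs, using B to show how often diffusion mimics one.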